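**Handout: Choosing between constructs**

To learn where a chloroplast protein belongs, botanists tag it and image it in isolated leaf cells. Overnight darkness can spoil the answer: a protein meant for the internal membranes lingers in the fluid around them, probably because insertion needs a light-generated proton gradient. The general point is that transport has requirements beyond the address.

**Exercise.**

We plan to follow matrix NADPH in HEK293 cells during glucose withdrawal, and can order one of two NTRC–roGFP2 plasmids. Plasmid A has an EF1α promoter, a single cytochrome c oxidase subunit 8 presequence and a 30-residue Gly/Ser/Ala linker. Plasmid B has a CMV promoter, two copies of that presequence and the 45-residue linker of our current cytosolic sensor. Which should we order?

**Solution.** Plasmid B is tempting because it adds a stronger address to a familiar protein, but neither familiarity nor signal strength establishes that the protein can be transported. Mitochondrial import is our counterpart of membrane insertion in the leaf, and a sensor left in the cytosol is our stalled protein. Its response to glucose withdrawal would be credited to the wrong compartment.

The leaf's problem is corrected by changing the incubation, whereas this one is corrected by changing the cargo. With the ordinary presequence, the 45-residue fusion remains cytosolic and the 30-residue fusion reaches mitochondria. Nobody knows why, and a doubled presequence is an untested rescue.

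Order A. The shorter linker gives essentially the same NADPH response in vitro, so there is no known sensitivity to sacrifice. Confirm overlap with a mitochondrial marker before withdrawing glucose, and build the inactive control with the same 30-residue linker.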